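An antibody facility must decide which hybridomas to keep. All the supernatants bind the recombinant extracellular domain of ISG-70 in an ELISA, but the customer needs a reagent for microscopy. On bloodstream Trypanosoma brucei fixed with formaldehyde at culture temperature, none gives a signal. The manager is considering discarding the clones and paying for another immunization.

**1. Do these slides justify starting over?**

No. Even good antibodies can fail here, because fixation at 37°C probably welds the variant surface glycoprotein coat shut above ISG-70.

**2. Could the same slides be permeabilized and rescreened?**

That would fail too, since Triton strips lipid without undoing protein cross-links.

**3. What screen should decide the matter?**

Cool fresh cells first with five volumes of ice-cold, glucose-containing buffer, and wash them cold. Then fix for 10 minutes at 0°C in 3% paraformaldehyde. Retest every supernatant, ideally beside a proven ISG-70 antibody, before discarding any clone.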